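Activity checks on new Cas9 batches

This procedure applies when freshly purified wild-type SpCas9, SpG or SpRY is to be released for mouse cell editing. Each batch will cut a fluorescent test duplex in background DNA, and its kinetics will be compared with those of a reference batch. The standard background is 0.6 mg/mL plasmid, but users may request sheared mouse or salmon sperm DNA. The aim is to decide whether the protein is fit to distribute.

1. Qualify each new background using reference enzymes. Run it beside equal-mass plasmid and a competitor-free control. At 0.6 mg/mL, salmon DNA leaves good SpG and SpRY without detectable product, whereas plasmid permits slow cutting. Mouse DNA could fall either way.

2. Measure cleaved over total duplex at 1, 10 and 120 minutes. Salmon DNA can hold wild-type to about one fifth cleavage with a fast rate resembling that in plasmid, so endpoint normalization conceals the inhibition.

3. If backgrounds disagree or product is absent, first attempt separate dilution series at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. If extra binding sites in the sheared DNA are responsible, dilution should free some enzyme. Look for a dose that gives product with every reference.

4. Fit full curves with two exponentials, or one if the second is unresolved. Leave amplitudes free and record them with rates, DNA lot and dose, because backgrounds are equivalent only when extent and speed both match.

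5. Release or reject the batch against a reference run in the same DNA lot at the qualified dose.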